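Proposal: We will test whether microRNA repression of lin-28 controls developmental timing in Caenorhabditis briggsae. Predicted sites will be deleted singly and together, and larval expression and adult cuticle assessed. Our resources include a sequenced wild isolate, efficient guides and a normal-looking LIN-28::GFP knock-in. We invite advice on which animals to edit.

Review: The knock-in is tempting, but every conclusion would then rest on one modified protein. Attachments alter molecular interactions, sometimes noticeably only in mutants. One overproduced mutant kinase piles up at ciliary tips with GFP but not with a red tag, possibly through GFP self-association.

Your risk runs toward a missing phenotype. In C. elegans, GFP leaves LIN-28 abundance and the animals' appearance normal, yet weakens the protein enough to mask overexpression. If that holds in C. briggsae, which needs checking, you could report a species difference that does not exist.

Introduce identical deletions into the isolate and the knock-in, keeping both parents. Quantify expression by fluorescence, and base timing claims on untagged animals. Score tagged lines alongside on a graded scale: similar mRNA increases with milder defects would implicate the tag.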